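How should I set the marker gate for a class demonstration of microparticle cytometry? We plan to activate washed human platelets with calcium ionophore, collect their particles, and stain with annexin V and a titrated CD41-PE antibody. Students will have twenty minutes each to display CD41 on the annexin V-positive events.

Best answer: Gating antibody-stained particles can be treacherous, because a probe may stick where it has no target and make an absent molecule seem present. Leukocyte antibodies, for instance, can outshine their isotypes on unrelated microparticles.

For that to produce a false discovery, though, the antigen's presence has to be in doubt. Yours are platelet particles, whose CD41 is so well established that it serves as the standard positive control. On annexin V-positive events, genuine platelet markers can run at roughly 10 to 70 times isotype. That range is no cutoff, and it is the known biology that settles your case.

Use a matched PE isotype at the same concentration, gate on annexin V, and have the students overlay the two histograms.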